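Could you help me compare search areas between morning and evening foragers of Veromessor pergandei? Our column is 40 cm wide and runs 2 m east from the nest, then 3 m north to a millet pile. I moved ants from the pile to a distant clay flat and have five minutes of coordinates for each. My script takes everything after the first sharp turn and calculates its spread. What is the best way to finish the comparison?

First establish where search begins. Your route bends, so the first turn may be a switch to the inner leg, which can happen without pheromone or familiar views. Including that directed run would distort both groups' search areas.

1. Overlay the route with the pile at the release point. The fictive bend lies 3 m south, and the nest lies 2 m west of it. Using ±arctan(half-width/length), the inbound bearings are about 180° ± 4° and 270° ± 6°.

2. Divide the complete tracks at turns over 60° held for at least 20 cm. Take each segment's heading from its own start.

3. Within each group, run a Rayleigh test on each successive segment. Calculate Z = nr², where n counts ants and r is the length of their mean unit heading vector. Uniform headings fit search, although small samples can conceal direction.

4. Where headings cluster, compare the mean's 95% confidence interval with the bearings of both legs, the bend, the nest and the release point. Westward second segments support retracing, while northward ones suggest backtracking. Leave unmatched directions unexplained. Accept short first runs, since the switch could come after only 1.2–2.4 m.

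5. From each turning point, calculate the nest bearing as atan2(eastward offset, northward offset), and compare it with the observed heading in a paired circular test. An ant turning 1.5 m south would head 233° for the nest but 270° for the inner leg.

6. Start search where headings scatter, possibly after the second turn. Calculate spread over equal durations from there, and compare groups using one value per ant.

The evidence for switching comes from few colonies, so let your headings decide. To explore its trigger, give some far-end ants 20 seconds at the bend before displacement, and have others walk the outer leg's first half twice. Switching only in the latter implicates path-integration state.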